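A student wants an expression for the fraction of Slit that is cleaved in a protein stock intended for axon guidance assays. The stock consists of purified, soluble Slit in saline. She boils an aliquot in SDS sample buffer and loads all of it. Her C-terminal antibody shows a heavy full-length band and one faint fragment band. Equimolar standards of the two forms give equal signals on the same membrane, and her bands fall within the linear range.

Divide the background-corrected fragment signal by the sum of the fragment and full-length signals. To see why this works, follow the molecules onto the membrane.

Let the aliquot contain U intact molecules and C C-terminal fragments, one from each cleavage. Each signal equals the amount present multiplied by its recovery, r, and its detection efficiency, d. Using subscript 1 for the fragment and 2 for intact protein, the measured ratio is

R = r₁d₁C / (r₁d₁C + r₂d₂U).

This reduces to the cleaved fraction, C/(C + U), when r₁d₁ = r₂d₂.

In cleared embryo extracts, matrix retention might push r₁ toward zero, so even a missing band would not measure cleavage. The embryo evidence is mixed, with a fragment near 80 kDa without collagenase or near 40 kDa after it. Anyone using embryos should check both sizes, the N-terminal partner, the medium and the pellet, and test digestion.

This student, however, loaded a whole aliquot of soluble, purified protein, so r₁ = r₂. Her standards establish d₁ = d₂. She can report R as the cleaved fraction of her stock without further treatment.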